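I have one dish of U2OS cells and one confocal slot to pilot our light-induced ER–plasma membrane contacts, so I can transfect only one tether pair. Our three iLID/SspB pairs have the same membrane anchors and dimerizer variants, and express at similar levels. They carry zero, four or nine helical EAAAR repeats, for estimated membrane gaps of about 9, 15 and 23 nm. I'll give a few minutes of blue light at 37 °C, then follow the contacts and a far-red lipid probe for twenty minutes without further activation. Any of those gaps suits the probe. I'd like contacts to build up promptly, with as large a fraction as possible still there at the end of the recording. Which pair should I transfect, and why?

A few minutes of light followed by twenty in the dark makes this mostly a question of what holds a contact after iLID switches off. At 37 °C it should relax within about a minute, and all three pairs share that chemistry. Far-red imaging should not reactivate it, and matched anchors and expression give me little else to separate them.

That leaves the helix. Besides setting the final gap, it determines how far the tether can reach for a partner. Nine repeats should catch ER that is still some distance from the plasma membrane, whereas the shortest pair must wait for a close approach through the cortical actin. I expect that to favour prompt buildup with the long spacer.

The gap also decides which other proteins fit inside. Native ER–plasma membrane junctions are commonly around 15 to 25 nm wide. A 23 nm contact should admit extended synaptotagmins and VAP-bound lipid transfer proteins, which could accumulate during illumination and keep holding after iLID releases. A 9 nm contact would tend to exclude bulky residents, leaving it more dependent on the switch. At 15 nm, I would expect partial accommodation.

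Against this, a narrow gap concentrates the partners and could sustain contacts through residual dark binding. But the gaps differ less than threefold, and each pair is aligned at its own preferred spacing, so rebinding should help all three. Squeezing the membranes together also costs energy by displacing other proteins. The longer helix may bend, but modest flexibility should help capture, and its balanced charges give me little reason to expect strong lipid binding that would disturb the probe.

I would transfect the nine-repeat, roughly 23 nm pair, for its reach and its room for native tethers. My one precaution is to shield the dish from blue and white light until the baseline is recorded. I am fairly confident about prompt formation and only moderately confident that it will retain the largest fraction, since the handover to native tethers is my expectation.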